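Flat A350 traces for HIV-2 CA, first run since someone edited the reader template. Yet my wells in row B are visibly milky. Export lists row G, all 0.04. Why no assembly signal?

The reader appears to have measured the wrong row. Your samples are in B, but the export lists G, and 0.04 is typical of empty wells. The edited template probably changed the well selection.

Select row B, confirm 350 nm and that A1 is correctly oriented, then take an endpoint read of the same plate. Milky wells should read well above 0.04. Check the original run file too, in case B was recorded but not exported. Otherwise, the kinetics need a fresh run with the corrected template.

Milkiness can mean assembly or aggregation, so check a little by negative stain if these conditions are new.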